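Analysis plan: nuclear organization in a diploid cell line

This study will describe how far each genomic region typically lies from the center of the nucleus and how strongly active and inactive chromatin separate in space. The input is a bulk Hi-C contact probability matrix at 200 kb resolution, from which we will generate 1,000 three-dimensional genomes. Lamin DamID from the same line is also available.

**Primary specification.** Interchromosomal contacts will be retained down to a probability of 0.002, with the intrachromosomal threshold set independently. The rarest retained contacts will thus occur in about 1,000 × 0.002 = 2 structures. Such contacts are numerous enough to position chromosomes collectively, so a conventional threshold of 0.01, or even 0.008, would distort radial profiles and weaken compartment segregation.

**Fitting.** Contacts will enter in stages of decreasing probability. Contact assignment and coordinate optimization will alternate until each stage converges. Low violation rates will not end the schedule, because they describe only included contacts.

**Sensitivity.** We will compare radial profiles and A/B segregation across the final stages and across independent runs. Results that vary more by stage than by run will be reported as cutoff-dependent.

**Validation.** Support for 0.002 is limited to simulations without ligation noise, so DamID will be withheld to test predicted peripheral regions. If poor interchromosomal capture requires us to fit DamID, along with any available FISH, we will validate against separate imaging or TSA-seq.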